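What does a successful positive control actually prove? Sugar chemists detect terminal galactose by cutting it off with an enzyme. The bovine testis enzyme digests ordinary standards, yet leaves galactose in place on zebrafish egg chains where it sits on another galactose. The control vouches only for the form it contains, and other forms can be reported as missing.

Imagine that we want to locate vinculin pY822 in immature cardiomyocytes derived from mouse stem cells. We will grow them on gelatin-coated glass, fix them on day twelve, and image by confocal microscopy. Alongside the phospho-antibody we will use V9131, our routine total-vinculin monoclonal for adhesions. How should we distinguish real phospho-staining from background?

We have a reference established on one form of a molecule, and we might ask it to certify another. If modification alters the site it needs, real material will look like an artefact. Bright adhesions are our digested standard: they show that V9131 works, without showing that it binds phosphorylated vinculin. Demanding overlap could erase a whole compartment.

That happens in fixed developing mouse heart, where V9131 and V4505 miss the predominant, cytoplasmic puncta of pY822, possibly through a conformational change. Cultured cells may differ, so we must check. Photograph entire cells in single planes, using alpha-actinin and N-cadherin to identify cell bodies and junctions. Compare them with cells carrying non-phosphorylatable Y822F vinculin, in which authentic staining should vanish. Phosphatase treatment and a second phospho-antibody are less decisive alternatives. Keep whatever signal passes those tests, whether or not V9131 labels it.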